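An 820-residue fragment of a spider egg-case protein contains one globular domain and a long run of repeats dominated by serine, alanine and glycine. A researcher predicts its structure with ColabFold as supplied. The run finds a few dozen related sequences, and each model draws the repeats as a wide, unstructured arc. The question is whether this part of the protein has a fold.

AlphaFold2 receives only those relatives that a search lets through. Repeats have biased composition, and suppression of biased matches probably explains why MMseqs2 can pass domain hits while losing repeat hits.

The relevant quantity is therefore local depth: D(i) is the number of aligned sequences without a gap at residue i. Where D(i) approaches one, the query stands alone, and repeats tend to become coil whether or not they fold. Additional models inherit the same shortage.

It follows that the search must change. Run Jackhmmer on the unmasked fragment against UniRef90, small BFD and MGnify. Merge hits reaching 20% identity and 50% coverage, easing coverage if domain homologues are lost. Recalculate D(i), which can rise by orders of magnitude over the repeats. Then predict five models using eight ensemble passes and Amber relaxation.

If a topology now recurs across runs, report both searches and retain it as an alignment-dependent candidate, even near pLDDT 50. This reasoning has little direct validation, and shared composition need not mean shared structure, so check the candidate by diffraction or NMR.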